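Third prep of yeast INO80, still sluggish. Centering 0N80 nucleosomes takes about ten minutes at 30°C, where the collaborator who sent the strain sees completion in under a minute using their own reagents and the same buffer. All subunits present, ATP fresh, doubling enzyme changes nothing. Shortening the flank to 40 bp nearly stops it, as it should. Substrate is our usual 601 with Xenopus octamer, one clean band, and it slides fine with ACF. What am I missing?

My best bet is the Xenopus octamer. Yeast INO80 can slide frog nucleosomes tens of times more slowly than yeast ones, probably because it reaches its activated state less readily on them, and that would cover your gap. Three similar preps argue against a bad purification, and the lack of response to more enzyme suggests you're already saturating. Neither control clears the substrate, since flank dependence is normal with either histone source, and ACF only shows that your nucleosomes can slide.

Ask exactly what the collaborator uses, then check these in order:

1. Their octamer may be yeast. Assemble it on your DNA to test this. If you make your own, use yeast H2A, H2B and H3, since the dimer and H3 both matter. Xenopus H4 is a fine substitute for yeast H4, which is hard to produce. Ask about H2A.Z too, which stimulates INO80 sliding.
2. Their DNA may differ. A weaker positioning sequence, or the flank's sequence and which side of the asymmetric 601 it extends from, can change the rate. Try your octamer on their construct.
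3. Your free magnesium may be low despite the same buffer, if they add ATP as MgATP and you don't. Keep magnesium 1 to 2 mM above ATP plus EDTA.

The quickest discriminator is to swap materials and run both enzymes on both nucleosomes, with saturating enzyme and time points from 15 seconds to 20 minutes. Yeast nucleosomes may be done by the first point, so for rates, run everything at 10°C or with about 80 µM ATP. If speed follows the substrate, your INO80 is fine. If it follows the enzyme, compare Arp5 and Ies6 stoichiometry and nucleosome-stimulated ATPase activity, then copy their purification exactly. I wouldn't make a fourth prep before that.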